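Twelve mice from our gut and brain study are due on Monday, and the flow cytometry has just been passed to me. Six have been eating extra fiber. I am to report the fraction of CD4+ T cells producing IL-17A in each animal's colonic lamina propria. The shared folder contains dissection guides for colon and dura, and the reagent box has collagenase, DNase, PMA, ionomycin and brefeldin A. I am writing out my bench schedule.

Does digestion or stimulation come first? Dura is the tissue for which I would stimulate before digesting, since the opposite order is said to kill more of its few immune cells. Monday's tissue is colon, where stimulating isolated cells is established practice, so I have no reason to change it. I will strip the epithelium, digest the remaining tissue and wash the released cells. They will then spend four hours at 37°C in PMA, ionomycin and brefeldin A before routine viability, surface and intracellular staining.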